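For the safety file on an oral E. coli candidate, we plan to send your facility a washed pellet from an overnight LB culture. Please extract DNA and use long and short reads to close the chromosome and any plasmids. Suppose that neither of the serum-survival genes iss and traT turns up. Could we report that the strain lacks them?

Your request resembles one that does cause trouble, in which a single laboratory culture supports a claim about bacteria living elsewhere. Recent nutrition leaves cells in a state that can shape their next response. In serum-killing assays, a probiotic E. coli can die after LB but multiply after glucose minimal medium, for reasons still unknown.

For that to happen, the measurement has to depend on the cells' physiology. Ours uses purified DNA, and a gene is there to be read whether or not the cells were using it.

So yes, with a complete, well-covered assembly, you could report that both genes are absent. Word it as a finding about gene content, since sequencing doesn't measure killing. Send the LB pellet as planned, and we will search the chromosome and every plasmid in the usual way.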